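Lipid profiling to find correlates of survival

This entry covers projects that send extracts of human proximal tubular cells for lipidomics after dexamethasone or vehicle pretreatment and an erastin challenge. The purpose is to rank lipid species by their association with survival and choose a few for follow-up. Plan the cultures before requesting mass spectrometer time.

Most people would run one death assay, label the steroid group "sensitive" or "resistant", and attach that label to every extract. Yet in one human proximal tubular line, and possibly others, the steroid group dies more than vehicle at 16 h of erastin and less at 24 h. A lipid that stayed elevated throughout would look harmful or helpful purely according to the hour chosen.

1. Plate sister wells for extraction and death measurement at two harvests. Every profile needs a survival value from its own time and plating.

2. Apply 1 µM dexamethasone or vehicle for 16 h, then 5 µM erastin. Use the same pretreatment throughout so that the harvests are comparable.

3. Keep erastin-free wells to show what the steroid does alone. Test 1 µM ferrostatin-1 and 50 µM deferoxamine in separate wells to confirm that the death is ferroptosis.

4. Harvest as cells begin dying and again when vehicle cultures are extensively damaged, initially at 16 h and 24 h. Measure LDH as a percentage of the fully lysed total each time, because iron or antioxidant readings cannot stand in for death.

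5. Subtract vehicle death from steroid death at each harvest, in three independent platings. A positive difference means sensitization and a negative one means protection.

6. Where the sign does not change, take one extra harvest in case you missed a phase. Place it earlier if protection was all you found, and otherwise later. Your conclusions then apply to that span.

7. Analyze lipid differences within each harvest, since pooling can cancel opposing associations. Altered membrane lipids are only one possible explanation for the late protection, so treat matches as candidates to test.

8. Freeze the extracts until the death results are in. Then submit them labelled by pretreatment, hour and measured death, and request a separate ranking for each harvest.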